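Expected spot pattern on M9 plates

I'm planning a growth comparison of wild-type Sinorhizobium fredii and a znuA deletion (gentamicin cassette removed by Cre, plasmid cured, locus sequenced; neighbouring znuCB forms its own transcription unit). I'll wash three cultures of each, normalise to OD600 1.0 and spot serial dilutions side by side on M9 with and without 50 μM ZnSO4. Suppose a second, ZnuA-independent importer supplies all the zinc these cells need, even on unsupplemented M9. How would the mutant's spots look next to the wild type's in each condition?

Let's start with what ZnuA does. It captures zinc in the periplasm and hands it to ZnuBC, so deleting it should limit growth only when the cell needs that route. We are supposing that another importer meets the whole demand, even at the trace zinc levels of unsupplemented M9. Both strains therefore have enough zinc on both plates.

Could the construction give us a defect anyway? We would need an effect on a neighbouring gene, or a stray mutation, large enough to change visible colony growth. The cassette is gone, the plasmid is cured, the locus is sequenced and znuCB is transcribed separately, so polarity is very unlikely. A mutation elsewhere remains possible, but we have no reason to expect one that impairs growth.

We might also wonder whether 50 μM ZnSO4 is toxic. That is a modest supplement in phosphate-rich M9, and losing an uptake protein should leave zinc efflux intact, so we wouldn't expect it to separate the strains.

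So we should see the mutant's spots looking like the wild type's, both with and without added zinc. They should have similar density at each step, fade out at the same dilution and give similarly sized single colonies. Adding zinc should make little or no difference to either strain, because there is no deficiency to rescue. That pattern would show that znuA is dispensable for growth on these plates, although ZnuA could still be transporting zinc in the wild type.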